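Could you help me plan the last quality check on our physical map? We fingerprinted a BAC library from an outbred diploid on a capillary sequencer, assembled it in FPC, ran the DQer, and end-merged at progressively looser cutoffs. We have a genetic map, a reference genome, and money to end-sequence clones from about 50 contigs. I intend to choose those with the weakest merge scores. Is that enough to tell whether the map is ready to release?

Spend most of that budget on contigs still rich in questionable (Q) clones. The DQer only retries contigs at stricter cutoffs, so false joins with strong band sharing survive from the initial build, Q clones included. Your merge list would miss them.

1. Divide Q clones by total clones for each final contig and rank them. Start above roughly 20%, or twice your average, discounting tiny contigs with one Q.
2. Add contigs with conflicting linkage groups, some random low-Q contigs, and a few late merges.
3. Align repeat-masked BAC ends from along each contig. Keep unambiguous, consistently oriented pairs within about twice the mean insert length.
4. Call a chimera when two chromosomes each anchor at least two clones. Also look for distant clusters within a chromosome. If just one clone disagrees, remove it and keep the contig.
5. Rebuild confirmed chimeras more strictly, but expect most to need manual splitting. Verify that each piece maps to one region.

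Never split on Q fraction alone. The threshold has thin support and labs report mixed results, so compare confirmation rates in your high-Q and random samples and adjust it.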